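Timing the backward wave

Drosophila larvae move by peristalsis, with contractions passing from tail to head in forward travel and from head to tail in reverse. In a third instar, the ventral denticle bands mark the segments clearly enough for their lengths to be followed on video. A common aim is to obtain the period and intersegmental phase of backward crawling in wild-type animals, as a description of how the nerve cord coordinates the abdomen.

Most people begin by waiting for a reversal, and then try prodding the head. Waiting yields only the occasional wave or two, while a prod acts briefly and must be repeated during filming. The better stimulus is a lasting constriction: **tie one filament of dental floss around the thorax and film with it still on.** Larvae then reverse for 3–10 waves at a stretch.

Under a dissecting microscope, seat an overhand loop in front of the first abdominal denticle band and close it enough to dent the unbroken cuticle. These handling details need piloting. Tighten slightly if no bouts appear, and start again more loosely with a new animal if peristalsis ceases.

After 30 seconds on an inverted dish of 0.8% agarose, record 1–2 minutes at 30 frames per second. Analyze only straight sequences containing at least three waves. The period is the reciprocal of A7's dominant frequency, and phases come from each segment's coherence with A7.

Abdominal phase lags resemble those of the isolated nervous system, although the evidence is limited. Tied animals cannot reveal normal thoracic movement or natural reversal rates.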